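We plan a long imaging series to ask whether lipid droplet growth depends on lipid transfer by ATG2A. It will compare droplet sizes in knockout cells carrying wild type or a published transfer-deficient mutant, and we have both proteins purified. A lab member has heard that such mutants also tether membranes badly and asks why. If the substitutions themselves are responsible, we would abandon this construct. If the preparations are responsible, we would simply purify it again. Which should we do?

Nobody knows the cause. The expectation that these mutants tether poorly in vitro comes from hands-on experience and is not established in cells. The defect might be intrinsic, or might reflect poor folding or missing partners. Abandoning the construct could therefore waste a useful mutant, while purifying it again might change nothing. Keep it, and test it before the imaging begins.

1. **Compare mutant with wild type directly.** Use a few concentrations around 250 nM, because you need the size of any defect in this particular protein. Run no-protein wells for background and liposome-free wells for aggregation.
2. **Give both proteins identical membranes.** Combine 100 nm donors (66% DOPC, 30% DOPE, 2% NBD-DOPE, 2% rhodamine-DOPE) and acceptors (60% DOPC, 15% DOPS, 15% DOPE, 5% PI3P, 5% DGS-NTA), each at 25 µg/mL. The buffer is 25 mM HEPES pH 7.5, 300 mM NaCl and 1 mM TCEP.
3. **Measure both activities in each well.** Track tethering at 405 nm absorbance and NBD fluorescence at 485/535 nm for 90 minutes at room temperature. Fluorescence alone is ambiguous, as poor tethering can lower it.
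4. **Put transfer on a common scale.** Read maximum fluorescence 50 minutes after adding 0.5% DDM, and compute (F − initial F) / maximum F. A mutant with normal values is not transfer-deficient under these conditions.
5. **Follow up a double defect.** Assess protein quality, then retest both activities of both proteins with 100 nM WIPI4 or His-tagged LC3B. Each helps wild type, so see whether either helps the mutant.
6. **Match the droplet claim to the result.** Losing two activities cannot identify the one that droplets need. If tethering is still low or unmeasured, state that it remains a possible explanation for any growth failure. If only transfer is lost, and expression and localisation are normal, go ahead with the imaging as a test of the transfer requirement.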